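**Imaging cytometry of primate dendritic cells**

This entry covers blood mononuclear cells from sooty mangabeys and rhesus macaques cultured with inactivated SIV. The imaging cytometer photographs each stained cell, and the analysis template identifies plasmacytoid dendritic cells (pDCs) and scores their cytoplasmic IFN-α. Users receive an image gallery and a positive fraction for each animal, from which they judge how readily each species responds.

A quick reading of dark mangabey cells would label them nonresponders, although they may already have released their interferon. Their burst fades sooner than that of macaques, and imaging cannot recover secreted protein.

1. Start cultures immediately, handling both species alike, because a few hours' delay may blunt mangabey pDCs.
2. Condition 4 million cells/mL with 1 ng/mL IL-3 for 30 minutes to support pDC survival, then add 3 µg/mL inactivated virus.
3. Run unstimulated, microvesicle and 10 µM CL097 wells to establish background and responsiveness.
4. **Add 10 µg/mL brefeldin A 2 hours into stimulation.** Induction is strong by then, whereas an 8-hour wait can miss most mangabey production.
5. Harvest every well at 18 hours so that the images are comparable.
6. Before reporting a deficiency, image one draw blocked at 2, 4 and 8 hours, since direct evidence on timing is sparse. Measure mRNA in unblocked wells at those times and at 18 hours to distinguish a short response from a weak one.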